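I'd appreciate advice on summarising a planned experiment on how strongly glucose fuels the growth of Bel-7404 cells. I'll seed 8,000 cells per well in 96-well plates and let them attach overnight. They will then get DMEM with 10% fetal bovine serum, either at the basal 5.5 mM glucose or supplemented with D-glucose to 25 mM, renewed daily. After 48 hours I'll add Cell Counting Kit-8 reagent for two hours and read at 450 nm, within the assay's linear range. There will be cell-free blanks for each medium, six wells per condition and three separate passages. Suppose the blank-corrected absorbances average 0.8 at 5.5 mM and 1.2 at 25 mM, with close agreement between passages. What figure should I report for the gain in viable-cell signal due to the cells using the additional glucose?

Let's follow the glucose through to the absorbance. Assuming 100 µl per well, each feed supplies 0.55 or 2.5 µmol. Some 20,000 cells might consume roughly 0.1 to 0.3 µmol a day, so the basal wells will dip but are unlikely to run out with daily renewal. Most of the supplement stays outside the cells and is discarded.

While there, it adds about 20 mOsm to a medium of roughly 320, which raises the possibility of an osmotic effect. However, that 6% change would have to increase the signal by half. Cells readily adjust their volume to such a small shift, and stronger hypertonicity generally slows growth. A 19.5 mM mannitol control would document this, but I would not expect it to change your figure.

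The glucose that enters becomes lactate, carbon dioxide, glycogen and biomass, and its oxidation supplies NADH and NADPH. These reduce WST-8 through the kit's electron mediator, so better-fed cells could make more colour each, as well as being more numerous. That matters if you claim a cell count, but both routes are consequences of using glucose and both belong in the signal you asked about.

Finally, the formazan is soluble and stays in the well, with no wash or extraction to leave any behind. Any direct dye reduction by the medium is removed by your matched blanks, and you are reading within the linear range.

I would report a 50% gain, calculated as (1.2 − 0.8)/0.8, with the variation across the three passages. Suitable wording is: "Raising glucose from 5.5 to 25 mM increased the CCK-8 viable-cell signal 1.5-fold at 48 hours." Glucose use is the reasonable explanation, although saying there were 50% more cells would require a direct count.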